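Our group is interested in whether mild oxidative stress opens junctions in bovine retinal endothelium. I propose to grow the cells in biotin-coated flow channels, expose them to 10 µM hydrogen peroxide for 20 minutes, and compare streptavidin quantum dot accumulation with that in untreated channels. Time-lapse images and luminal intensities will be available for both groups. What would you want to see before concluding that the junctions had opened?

Add FITC-avidin channels to both groups, and draw your conclusion from those. In rat microvascular endothelium, your exact peroxide treatment strips the glycocalyx and raises apparent dot permeability severalfold without significantly changing avidin permeability. Even untreated, those cells read about four times higher with dots. This isn't established for bovine retinal cells or other dot formulations, but it is the false alarm to guard against.

I would begin by confirming proportional fluorescence and surplus binding sites in bare coated channels. Deliver each probe separately, at 0.09 µM in Ringer's with 1% albumin. Capture the substrate during quick tracer-free rinses, 2 minutes apart, for 20 minutes. Multiply the ratio of accumulation slope to luminal intensity by the channel's volume-to-wall-area ratio. Overlay deposits on cell outlines, and try 10 nM platelet-activating factor as a positive control.

Keep dots apart as apparent permeability. Their signal can rise with real leak too, and it doesn't distinguish crossing from sticking or uptake. Conclude that peroxide opens junctions only if avidin accumulates faster along cell borders.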